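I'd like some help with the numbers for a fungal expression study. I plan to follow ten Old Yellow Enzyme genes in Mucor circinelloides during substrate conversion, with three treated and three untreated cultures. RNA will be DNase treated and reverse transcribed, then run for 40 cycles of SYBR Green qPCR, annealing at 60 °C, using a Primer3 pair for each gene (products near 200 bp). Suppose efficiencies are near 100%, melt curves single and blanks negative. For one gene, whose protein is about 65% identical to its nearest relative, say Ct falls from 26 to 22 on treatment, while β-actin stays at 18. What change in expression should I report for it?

Relative to β-actin, ΔCt falls from 8 to 4, so ΔΔCt is −4, or four doublings at your efficiency.

Could the signal belong to a related gene? At 65% protein identity, a typical 20-base primer would have roughly six or seven mismatches against the nearest relative, and both primers would need to bind at 60 °C. That is very unlikely, and the single melt peaks also support one product per reaction.

Calculate ΔCt for each culture so that you can show the spread across your three replicates, and report an approximately 16-fold increase in this gene's transcript (log₂ fold change of 4) in treated over untreated cultures, normalised to β-actin.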